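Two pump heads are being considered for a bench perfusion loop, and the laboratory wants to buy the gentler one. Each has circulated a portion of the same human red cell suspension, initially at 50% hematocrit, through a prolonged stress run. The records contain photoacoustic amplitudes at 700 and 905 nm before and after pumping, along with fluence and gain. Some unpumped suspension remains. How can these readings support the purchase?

Ranking the pumps requires the fraction of cells each destroys, so begin with how the signal arises. Absorbed light heats the sample and launches a pressure wave. At fixed geometry, the peak-to-peak amplitude divided by incident fluence and gain is modeled as

P1 = d1·a + o1·b

P2 = d2·a + o2·b,

where d and o are the extinction coefficients of deoxyhemoglobin and oxyhemoglobin at each wavelength. Their spectra cross near 800 nm, so these wavelengths separate them well. With D = d1·o2 − d2·o1,

a = (P1·o2 − P2·o1)/D

b = (P2·d1 − P1·d2)/D.

Define T = a + b. If T were the true hemoglobin concentration, pumping would leave it unchanged, since released hemoglobin still absorbs. Yet in concentrated blood T declines nearly in step with the lysed fraction L. This relation is empirical. Reduced scattering may weaken energy deposition near the surface, but the cause is unsettled.

Writing T0 for the value before pumping gives T ≈ T0·(1 − L), and hence

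L ≈ 1 − T/T0.

For a spun starting hematocrit H0, intact hematocrit is then H0·T/T0. The shared loss largely cancels in saturation, b/T, which makes saturation a poor basis for ranking.

Because the proportionality is approximate and tends to overstate heavier damage, calibrate it. Blend unpumped suspension with its own fully lysed, clarified portion to cover 0–30% lysis, fit estimated against known L, and correct both pumps' values. Confirm by independent assay that total hemoglobin is conserved, and compare estimated with spun hematocrit.

Prefer the pump with lower corrected lysis only if the gap exceeds the scatter between repeat runs. If both destroy just a few percent of cells, use a supernatant hemoglobin assay. The relation has only limited bench support, so your standards must confirm it before it decides a purchase.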